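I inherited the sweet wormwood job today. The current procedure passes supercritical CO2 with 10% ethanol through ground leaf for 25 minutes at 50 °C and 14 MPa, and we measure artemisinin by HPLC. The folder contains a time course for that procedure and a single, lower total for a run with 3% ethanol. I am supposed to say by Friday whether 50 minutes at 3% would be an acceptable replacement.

I am tempted to reuse the existing plateau and just slow the rate, but less ethanol might lower the plateau too, and then I would overpromise. Nor can I borrow the old curve's late gain, since the weaker fluid might keep going and nearly catch up. Other people's results point both ways. I need the 3% curve for this leaf.

I'll collect fractions at both levels out to at least 50 minutes, with repeats and standards low enough for the last vials. I'll plot cumulative mg/g against F = flow × time / leaf mass, without rescaling to the endpoints. Each level gets its own plateau A and rate constant k in Y = A × (1 − exp(−kF)).

Friday's number is the 3%-to-10% ratio at 25 minutes times the 3% run's growth from 25 to 50 minutes. I can expect about 1.1 for that growth only if the run has gone flat. If it flattens low, I'll re-extract at 10% to see what stayed behind, then try varying ethanol and temperature together.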